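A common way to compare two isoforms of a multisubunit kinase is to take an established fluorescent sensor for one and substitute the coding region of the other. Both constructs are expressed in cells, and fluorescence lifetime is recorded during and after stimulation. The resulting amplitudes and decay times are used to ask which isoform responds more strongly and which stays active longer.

The comparison requires that both sensors assemble properly. Tags tolerated by one isoform can disrupt another, as the doubly tagged CaMKIIβ sensor, Green Camuiβ, appears to show in cell-line lysate. CaMKII sustains its activity by phosphorylation between neighbouring subunits, so incomplete complexes should give briefer responses with less buildup. Matching brightness does not exclude this defect, and normalization cannot correct it.

Express each sensor and a singly tagged reference of the same isoform separately in HEK293 cells for two days. Sonicate in buffered saline, ultracentrifuge, and run the supernatant on a Superose 6 size-exclusion column, detecting GFP at 475 nm excitation and 507 nm emission. Assembled sensor elutes near its reference, and smaller species elute later. Compare peak areas and exclude cleavage on a denaturing gel.

If smaller species are abundant, change the linkers or tag positions, or add untagged subunits, then repeat both sizing and imaging. A difference that vanishes with restored assembly points to an artefact. Until validation is complete, describe the findings as differences between sensors, with assembly as a possible cause.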